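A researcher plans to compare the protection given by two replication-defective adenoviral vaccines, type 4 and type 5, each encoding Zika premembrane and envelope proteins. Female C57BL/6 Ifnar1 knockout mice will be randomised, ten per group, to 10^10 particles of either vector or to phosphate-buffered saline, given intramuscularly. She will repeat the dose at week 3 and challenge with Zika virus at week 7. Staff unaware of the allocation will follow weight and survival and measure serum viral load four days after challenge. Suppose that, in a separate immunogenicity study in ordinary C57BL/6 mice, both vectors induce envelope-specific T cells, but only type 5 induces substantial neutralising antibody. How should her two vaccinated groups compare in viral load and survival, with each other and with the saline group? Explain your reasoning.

Consider what one of these mice experiences. Within hours of injection, the vector enters cells and begins making premembrane and envelope proteins. The animal cannot respond to type I interferon, but its other inflammatory signals, antigen presentation and lymphocytes still work. It is boosted at week 3, and four weeks later it should still have memory T cells and, with type 5, circulating neutralising antibody.

Could the knockout distort the responses seen in ordinary mice? Type I interferon does support T-cell expansion and antibody responses, so their size may shift. To change the ranking, however, its loss would have to abolish priming or erase the antibody difference between vectors. That is unlikely with two substantial doses of adenovirus, which has other ways of stimulating immunity and may even express its antigen better without interferon.

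The mice will also be roughly three months old or more at challenge, when Zika is less uniformly lethal than in young knockouts. A mild challenge could compress the survival differences, but these animals remain highly susceptible to viraemia, so the day 4 comparison should hold.

At challenge, virus entering a type 5 mouse meets antibody immediately, and T cells clear much of what escapes. In a type 4 mouse, it can infect cells and spread for a few days while memory T cells expand. In a saline mouse, it meets neither defence.

I would therefore expect viral load to be lowest with type 5, possibly undetectable, intermediate with type 4, and highest with saline. Given a lethal challenge, type 5 mice should all or nearly all survive with little weight loss. Type 4 should give real but probably partial protection, with more weight loss and survival between the other groups. If the T cells suffice to prevent death, the vaccines could tie on survival while still differing in viral load.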